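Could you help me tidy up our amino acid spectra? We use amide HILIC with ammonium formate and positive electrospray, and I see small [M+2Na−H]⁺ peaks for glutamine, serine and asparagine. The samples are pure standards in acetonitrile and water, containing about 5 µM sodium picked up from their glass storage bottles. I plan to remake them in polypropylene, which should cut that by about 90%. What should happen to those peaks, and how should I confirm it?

Expect them to shrink, and go ahead with the change.

Adduct area depends roughly on recovery × ionization efficiency × adduct fraction. In plasma extracts, a heavy sodium band suppresses ionization, so removing most of it can actually enlarge the adduct peaks of polar amino acids eluting afterwards. Your standards contain only about 5 µM sodium, against roughly 140 mM in plasma. There is no comparable suppression to relieve, so lowering sodium should simply lower the adduct fraction.

1. Prepare fresh standards in polypropylene at the same concentrations and solvent composition, starting from the solids.
2. Alternate injections of old and new solutions at the same volume, and include a solvent blank.
3. Integrate the protonated and [M+2Na−H]⁺ peaks separately. Look for lower adduct areas with steady or slightly higher protonated areas.
4. If the adducts persist, check the mobile phase, its bottles and the autosampler vials, which can supply sodium too.

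The decrease need not match the 90% reduction. You do not need a desalting cartridge or an infusion experiment for this job.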